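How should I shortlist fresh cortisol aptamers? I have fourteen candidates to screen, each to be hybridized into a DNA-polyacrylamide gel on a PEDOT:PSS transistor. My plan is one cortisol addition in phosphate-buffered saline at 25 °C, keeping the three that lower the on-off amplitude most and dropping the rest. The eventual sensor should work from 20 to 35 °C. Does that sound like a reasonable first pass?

You could lose good binders that way. These signals can reverse across your range, and can vanish even though the aptamer binds in solution. So far reversal rests on two sequences, and the silent interval on one.

Screen every candidate at about 21, 25 and 35 °C, covering your 20 °C limit too. Dose near saturation, well above the solution dissociation constant, and log both increases and decreases. Results should repeat while vehicle-only and nonspecific DNA controls stay flat. Between device batches, compare only signs. Before rejecting a silent candidate as a nonbinder, run isothermal titration calorimetry at that temperature against a dilution control.

Why would warming flip the signal? Probably it shifts the unbound aptamer's conformations, so binding compacts the charged DNA layer when cool, extends it when warm, and changes little between, altering the effective gate potential accordingly. Those thickness changes are inferred electrically, so polarity doesn't prove a shape change.

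Selecting for a steady sign is a sensible though untested design route. Shortlist the candidates that keep theirs throughout your range.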